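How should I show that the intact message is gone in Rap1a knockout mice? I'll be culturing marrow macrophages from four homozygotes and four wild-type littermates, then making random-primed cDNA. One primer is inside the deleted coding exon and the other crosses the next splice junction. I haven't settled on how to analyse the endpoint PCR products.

Your primers will report any RNA carrying their two sites, and a gel would add only the distance between them. Whenever related molecules agree on the one property measured, their signals are all credited to the intended target. People assaying lipid attachment to LC3B meet this when a soluble intermediate runs with the lipidated protein, making inactive reactions look active.

For you, the extra species is RNA from retrocopies, spliced mRNAs that have been reinserted elsewhere as DNA. Mouse Rap1a is known to have two, junctions and all. Your deletion leaves them untouched, so you could wrongly call the knockout leaky.

Be ready for a wild-type-sized band from a true null, even with blank no-RT lanes. Before amplifying, search genome assemblies with the spliced sequence and find a restriction site present only in the parent, moving your junction primer to include it, since your short amplicon may contain no distinguishing bases. Run digested and undigested products from both genotypes, plus pure parental product to show that cutting is complete. Wild types should give fragments, while any knockout product should stay uncut. Finish by sequencing several clones of that product and matching their variants to the retrocopy loci.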